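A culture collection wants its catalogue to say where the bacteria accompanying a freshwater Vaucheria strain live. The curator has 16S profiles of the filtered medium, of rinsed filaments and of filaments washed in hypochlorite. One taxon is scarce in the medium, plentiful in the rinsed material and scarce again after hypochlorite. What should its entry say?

The usual approach divides the bleached read share by the rinsed share to get the proportion inside, but this assumes that internal DNA survives and the total stays fixed.

Let I and E be the taxon's internal and external 16S copies, and B all other copies. Let a, b and c be their respective surviving fractions. Ignoring amplification bias:

Rinsed share = (I + E) ÷ (I + E + B)

Bleached share = (aI + bE) ÷ (aI + bE + cB)

These two measurements cannot determine I ÷ (I + E). The share can collapse if bleach damages internal DNA (small a), or if an endosymbiont has an abundant extracellular stage (large E). Either could take a true resident from about a third of reads to below 5%, in every replicate. Evidence is slim and internal damage unproven, so there is no established value for a.

The entry should therefore give both percentages and read "closely associated, location unresolved." To determine location, use taxon-specific fluorescence in situ hybridization with an antisense control, and inspect orthogonal confocal views.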